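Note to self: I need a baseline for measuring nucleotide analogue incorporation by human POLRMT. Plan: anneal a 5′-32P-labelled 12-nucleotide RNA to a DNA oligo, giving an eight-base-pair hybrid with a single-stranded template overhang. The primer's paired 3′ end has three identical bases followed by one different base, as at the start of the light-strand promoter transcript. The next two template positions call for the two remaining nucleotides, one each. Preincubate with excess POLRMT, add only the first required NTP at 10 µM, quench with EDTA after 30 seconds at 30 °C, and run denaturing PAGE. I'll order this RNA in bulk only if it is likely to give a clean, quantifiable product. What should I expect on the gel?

Your scaffold has an eight-base-pair hybrid and four unpaired RNA nucleotides at the 5′ end. That is close to the hybrid POLRMT holds during elongation, and a preformed primer removes the need for initiation factors. The short duplex may be marginal on its own at 30 °C, but preincubation with excess enzyme should capture and stabilize it. RNA that fails to assemble will simply remain at the primer position.

The three identical bases deserve a look, because a repeat can let RNA slip backwards and copy a template position twice. Here, though, the run is already made and is followed by a different base. Shifting the primer by one position would mispair its 3′ end, which disfavours both the shift and extension. Repeated copying of the run would also need the matching NTP, and you are supplying a different one. The resemblance to the promoter therefore gives me little reason to expect a ladder.

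Next comes what happens after the first addition. The following template position calls for a nucleotide that is absent, so the enzyme should stall. Going further requires misincorporation or a contaminating NTP. At 10 µM for 30 seconds, with a pure stock, I would expect either to give at most a faint extra band. Since the label is at the 5′ end, any unlabelled RNA started afresh on the overhang will be invisible.

Thirty seconds should be ample for correct addition, so the extended fraction will mostly reflect how much primer was productively bound. That suits an endpoint baseline, although it will not give you a rate. EDTA should stop the reaction adequately on this timescale, and a high-percentage denaturing gel readily separates RNAs of 12 and 13 nucleotides.

I would expect one dominant 13-nucleotide band above some residual primer, with little or nothing longer, and I am confident enough to recommend the bulk order. Have the RNA purified to full length, and include a no-NTP lane to set the background when you calculate product as a fraction of total lane signal.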